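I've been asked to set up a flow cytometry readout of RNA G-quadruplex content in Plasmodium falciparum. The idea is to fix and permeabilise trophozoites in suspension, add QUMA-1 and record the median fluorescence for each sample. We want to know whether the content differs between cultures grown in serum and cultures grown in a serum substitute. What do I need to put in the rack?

My cytometer will total each parasite's fluorescence, nucleus included. On fixed P. falciparum slides, much QUMA-1 staining looks nuclear and is DNase-sensitive, so total brightness overstates the RNA signal. The evidence is limited and qualitative, and I need to check whether it holds in suspension.

I'll split each fixed sample into DNase, RNase and buffer-only tubes before staining, confirm DNA digestion with DAPI, and acquire matched stages at identical settings. I'll compare the media using only fluorescence that RNase removes and DNase spares, reporting it as candidate RNA quadruplex signal.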